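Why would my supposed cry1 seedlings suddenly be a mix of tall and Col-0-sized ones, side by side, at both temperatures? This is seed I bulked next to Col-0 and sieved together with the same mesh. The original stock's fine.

Most likely, Col-0 seed got into your cry1 batch through the shared sieve or from neighbouring stems tangling at harvest. Seeds lodge easily in mesh, and two distinct sizes at both temperatures, with a good original stock, is just what a mixture would give.

Cross-pollination is less likely because Arabidopsis mostly selfs, so it would account for only the odd seedling. A stray Col-0 or heterozygous plant among the parents is also possible. If you need to know, genotype about ten short seedlings. All wild type points to stray seed or a Col-0 parent, while heterozygotes point to crossing in this generation or an earlier one.

I'd set this batch aside and use the original stock for experiments. Don't simply measure the tall ones, because selecting on the trait you're measuring biases the result. Rebulk from the original, or, if it's running low, transplant a few tall seedlings, confirm they are homozygous and harvest each separately.

Next time, space the genotypes apart, sleeve the plants before the siliques ripen, and sieve one line at a time over fresh paper, cleaning and inspecting the mesh in between. Sow about fifty seeds from each new batch before relying on it, and check your new Col-0 too, since tall seedlings there would mean the mixing went both ways.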